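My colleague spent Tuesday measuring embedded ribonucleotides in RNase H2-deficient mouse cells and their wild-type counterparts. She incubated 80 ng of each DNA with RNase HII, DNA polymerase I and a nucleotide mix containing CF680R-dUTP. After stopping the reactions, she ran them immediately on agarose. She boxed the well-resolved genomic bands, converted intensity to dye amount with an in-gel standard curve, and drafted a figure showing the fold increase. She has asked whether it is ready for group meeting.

The measurement needs repeating with a P30 gel-filtration spin column between stopping and loading. Her boxes exclude free nucleotide, but they include fluorescent impurities from CF680R-dUTP that share the mobility of genomic DNA. The standard curve counts that light as incorporated label. Her dye amounts are consequently upper limits, and the fold increase is probably too small, because the dimmer wild-type band is inflated proportionally more.

Nobody can tell the size of the error from these lanes. In the repeat, she should include tubes omitting polymerase or DNA, with the dye unchanged, and examine both with and without purification. Appreciable fluorescence remaining at the genomic position calls for another cleanup.

She should measure the recovered DNA and calculate (sample signal − no-polymerase signal) / (standard slope × micrograms in the band). Each cell line also needs a matched reaction lacking RNase HII, whose value she subtracts to discount existing nicks. Blending the two DNAs at constant mass will test linearity. The revised figure should show relative ribonucleotide levels, as each cut can acquire multiple labels.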